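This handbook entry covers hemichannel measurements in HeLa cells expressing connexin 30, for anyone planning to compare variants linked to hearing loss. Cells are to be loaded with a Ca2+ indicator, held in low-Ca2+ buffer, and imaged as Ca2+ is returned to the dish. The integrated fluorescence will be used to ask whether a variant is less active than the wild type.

Settle the starting Ca2+ before comparing variants. The lowest level is tempting because it favors opening, but in HaCaT keratinocytes overexpressing Cx26, a 20 µM start abolishes a delayed Ca2+ wave that is present from 60 µM. Much of the integrated signal goes with it. Whether our HeLa cells do the same has to be checked, since a weak assay could pass for a weak variant.

1. Divide replicate wild-type cultures among four conditions: 20 and 60 µM Ca2+, each with and without a validated hemichannel blocker. The blocked dishes show how much signal remains when the channels are inhibited.
2. Equilibrate every dish for 15 minutes at room temperature, so that exposure time does not confound the comparison.
3. Record a baseline, which is the reference for the area.
4. Add 2 µL of 1 M CaCl2 to the 1 mL bath, beside the field of view. This gives 2 mM, comfortably above the roughly 0.5 mM that the wave needs in HaCaT cells.
5. Image for ten minutes, because a short recording would miss the wave. In the keratinocytes, it peaks at 2–3 minutes, after a spike in the first 20 seconds.
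6. Inspect the traces. Note whether a wave appears, and do not use areas if the blocker drives the signal below baseline, since they no longer represent activity.
7. At each starting level, subtract the mean blocked area from the mean unblocked area. This gap is the range available for detecting differences. Comparing gaps reveals lost sensitivity without explaining it.
8. Choose 60 µM if the gap shrinks at 20 µM. Accept 20 µM only if the wave persists and the gap is clear and no smaller. If neither gives a wave with a clear gap, verify expression and try starting higher.
9. Run all variants at the chosen level with matched blocker controls, so that their areas are comparable.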